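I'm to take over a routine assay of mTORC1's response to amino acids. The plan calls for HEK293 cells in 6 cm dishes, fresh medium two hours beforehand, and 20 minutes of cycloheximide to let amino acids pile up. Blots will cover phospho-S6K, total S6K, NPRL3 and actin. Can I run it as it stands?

What bothers me is switching off something so central to obtain just one of its consequences. If another consequence reaches my readout, subtracting the control won't remove it. I remember this with BAPTA-AM: used to test calcium's role in clearing mitochondria, it can stall the cell's general degradation pathway too, making that role look larger.

What else follows from stopping translation? Short-lived proteins run out. If one inhibits mTORC1, I could record its disappearance as extra amino acid signalling.

NPRL2, in the GATOR1 complex, is such a protein. Its half-life is about 15 minutes, implying a loss of around 60% during my treatment. That figure is for tagged, overexpressed protein, so I can't calculate my actual bias. The NPRL3 blot won't help, because that subunit stays stable.

I'll rewrite the protocol: 50 minutes without amino acids, then 10 with a warm, neutral mixture including glutamine, against mock-treated starved cells. If we must retain cycloheximide, I'll follow NPRL2 itself, after validating the antibody on depleted cells.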